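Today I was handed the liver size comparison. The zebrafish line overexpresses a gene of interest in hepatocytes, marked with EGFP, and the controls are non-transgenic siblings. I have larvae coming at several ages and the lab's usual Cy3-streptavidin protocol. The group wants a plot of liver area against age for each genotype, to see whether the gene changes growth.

My instinct is to trace one stain in everyone. But streptavidin reports biotin in the very cells this gene may disturb. UHRF1-overexpressing livers, for instance, stain at day 5 and go dark by day 7 while still present, probably because hepatocyte functions are lost. If mine do likewise, I would plot false shrinkage. Tracing by hand wouldn't help, and excluding dark larvae might empty the group. I need both labels.

1. I'll fix overnight in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C and rehydrate. Then I'll block for 90 minutes in 3% BSA and stain overnight at 4°C in 1:500 Cy3-streptavidin.
2. I'll avoid peroxide and test whether EGFP survives, with anti-GFP as my fallback.
3. I'll photograph left sides in both channels at every age. Green liver without red, beside normally stained siblings, would point to biology rather than a failed batch.
4. At an age when transgenics have both signals, I'll trace their left lobes independently in each channel, omitting gut and yolk. Each larva gives d = ln(EGFP area / Cy3 area). I want the confidence interval of exp(mean d) tight around one relative to the effect we're after, with no trend in d against size. Everything else rests on this check.
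5. Given agreement, I'll use EGFP for transgenics and Cy3 for siblings at all ages. Without it, I'll need sections or an independent liver reporter crossed into both groups.
6. I'll examine some older livers anatomically. This substitution has support from just one model at one age, and silencing or dedifferentiation could hide tissue from EGFP too.

My plot will show projected left-lobe area and name each group's label, with staining loss recorded separately. If Cy3 turns out to fill every liver at every age, I can simply use it throughout.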